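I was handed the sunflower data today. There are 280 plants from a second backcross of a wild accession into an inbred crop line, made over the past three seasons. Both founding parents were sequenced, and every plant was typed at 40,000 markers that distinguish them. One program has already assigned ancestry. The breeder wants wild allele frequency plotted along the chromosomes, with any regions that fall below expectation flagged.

These plants are only two meioses past the F1, so wild tracts span tens of centimorgans and typically hundreds of diagnostic markers. I would compare callers scale by scale if the ancestry were ancient and rare, when short tracts get missed, maps disagree below several megabases, and easier detection in low-recombination regions can skew correlations. Here, essentially every tract is visible, so one caller will do. I'll average its calls, plot them against the expected 12.5%, and test for carrier counts below one quarter, correcting for multiple testing.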